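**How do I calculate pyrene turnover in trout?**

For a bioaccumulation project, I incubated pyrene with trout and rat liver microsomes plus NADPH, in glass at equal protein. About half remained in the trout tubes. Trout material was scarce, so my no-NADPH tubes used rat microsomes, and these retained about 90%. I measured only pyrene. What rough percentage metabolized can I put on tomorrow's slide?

**Best answer:** Quoting 40% would credit the trout enzymes with a loss that could be entirely non-metabolic. Background disappearance of hydrophobic compounds can vary between preparations by tens of percentage points, even in glass at equal protein. Your rat tubes therefore cannot support even a rough figure.

Write, "About 50% of parent was recovered; the fraction metabolized is undetermined." Then run replicate trout incubations with and without NADPH, and calculate 100 × (pyrene without NADPH − pyrene with NADPH) / starting pyrene. If that difference lies within replicate scatter, report it as unresolved.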